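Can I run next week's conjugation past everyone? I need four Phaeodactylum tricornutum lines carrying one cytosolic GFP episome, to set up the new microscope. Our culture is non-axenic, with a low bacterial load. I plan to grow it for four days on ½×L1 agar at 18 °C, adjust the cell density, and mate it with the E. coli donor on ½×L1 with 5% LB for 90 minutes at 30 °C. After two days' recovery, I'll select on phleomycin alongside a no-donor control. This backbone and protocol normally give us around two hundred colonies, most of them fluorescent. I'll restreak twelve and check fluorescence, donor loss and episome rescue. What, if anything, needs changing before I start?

You need four fluorescent lines for microscope setup, and this backbone and protocol normally yield around two hundred colonies, mostly fluorescent. Twelve restreaks should therefore leave a comfortable surplus, and even a tenfold drop in colony number would probably provide enough candidates.

The non-axenic culture makes me pause, since the mating is designed around just the diatom and its donor. Resident bacteria could use the LB, compete with E. coli or acquire the plasmid. However, the load is low, and ninety minutes on 5% LB offers little opportunity for overgrowth. Recovery gives them longer, but on a medium with little organic food. Nothing suggests that this culture differs from those behind your usual yields, and setting up a microscope does not require axenic cells. I cannot justify an antibiotic cleanup first.

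The 30 °C step is warm for Phaeodactylum, but it is brief and already part of your successful routine. Half-strength salts favour phleomycin activity, two days allow resistance to be expressed, and the no-donor plate will reveal failed selection. Chlorophyll fluorescence could confuse scoring, although cytosolic GFP differs from it in both colour and location.

Lingering donor cells could supply plasmid in a rescue experiment and falsely suggest that the diatom carries it. Your donor-loss check already addresses that, provided it comes first. Episome rearrangement and variable expression may spoil individual lines, but screening twelve allows for those losses. Episomes can also be lost without selection, which matters mainly for maintaining the lines afterwards.

I would run the conjugation next week as written. Within the existing plan, I would confirm donor loss before doing episome rescue, and keep the four chosen lines on phleomycin until imaging. I am very confident that you will get four usable lines, because the requirement is modest compared with your normal yield and none of the stated conditions gives me a good reason to expect a different result.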